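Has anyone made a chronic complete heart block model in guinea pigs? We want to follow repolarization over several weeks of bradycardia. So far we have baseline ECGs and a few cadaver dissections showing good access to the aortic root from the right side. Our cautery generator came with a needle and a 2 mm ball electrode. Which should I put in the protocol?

Most people choose the needle to reach the buried node, but current makes it cling, and extraction can rip the heart fatally. Your ball is risky too: in rats, that width usually catches the aorta and causes lethal bleeding.

Make a smooth, blunt wire tip roughly 0.8 mm wide. Apply current while it merely touches the muscle between the fat pad and aorta, leaving the vessel untouched. That can block rats for weeks without puncture. Even rat results are inconsistent between groups, so check guinea pig landmarks and pilot for survival and sustained block.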